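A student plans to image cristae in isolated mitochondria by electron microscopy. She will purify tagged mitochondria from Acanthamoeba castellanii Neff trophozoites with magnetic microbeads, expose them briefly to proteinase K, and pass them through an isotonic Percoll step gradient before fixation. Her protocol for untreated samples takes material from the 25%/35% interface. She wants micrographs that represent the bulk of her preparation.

Question 1. Which material should she expect to fix?

She should expect to fix the band at 35%/50%. Brief proteinase K treatment leaves these bead-purified mitochondria banding one step denser than untreated ones, with outer and inner membranes that look intact by electron microscopy. If she sampled 25%/35%, she would miss the main band and base her description of cristae on whatever stayed behind.

Question 2. Why would digestion make them band denser, and does her choice depend on the answer?

The cause is uncertain. Digestion may release buoyant membranes of other organelles that were attached to the mitochondria. It is also possible that warming, handling or proteolysis makes the mitochondria themselves denser. Either could raise mass per volume, which is what determines banding. She collects in the same way whichever explanation holds.

Question 3. How should she get from the purified sample to material ready for fixation?

She first prepares a gradient with 2 mL of 50% Percoll at the bottom to catch the band, then 2 mL of 35% and 4 mL of 25%, all at a final 0.28 M sucrose. She washes protease inhibitors out of the sample and digests for 10 minutes at about 20 °C. Next she chills it, brings PMSF to 0.5 mM, and adds two volumes of cold isotonic buffer with inhibitors and 1 mg/mL bovine serum albumin. She pellets at 12,000 g for 6 minutes, resuspends gently, loads the gradient, and spins at about 42,000 g for 60 minutes at 4 °C in a swinging-bucket rotor.

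Before removing any layer, she locates the main band, looking for it at 35%/50%. She takes about 2 mL of that band and processes it for imaging.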